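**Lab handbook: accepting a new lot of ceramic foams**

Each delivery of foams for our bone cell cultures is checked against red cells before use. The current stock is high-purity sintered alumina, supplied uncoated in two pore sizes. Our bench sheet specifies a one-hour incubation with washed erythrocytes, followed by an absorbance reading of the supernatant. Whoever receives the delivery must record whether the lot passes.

Use the one-hour assay as written. An additional 24-hour set with its own controls is needed for ceramics that dissolve or exchange ions, such as akermanite, because their damage can emerge late. Sintered alumina leaves the buffer essentially unchanged.

1. Place equal foam masses in equal volumes of cell suspension, in triplicate, because loading affects lysis.
2. Prepare cells in saline and cells in water to define zero and complete lysis. Include foams without cells to reveal any signal from dust.
3. Hold all tubes at 37 °C for one hour, so that they share the same history.
4. Pellet the cells and respin the supernatant, since fragments scatter light.
5. Subtract absorbance at 700 nm from that at 541 nm, then subtract the matching blank, to isolate hemoglobin.
6. Calculate 100 × (foam − saline)/(water − saline), which expresses the damage as a percentage.
7. Accept lots below 2%, the conventional non-hemolytic limit, and investigate the rest. Record the duration so that deliveries can be compared.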